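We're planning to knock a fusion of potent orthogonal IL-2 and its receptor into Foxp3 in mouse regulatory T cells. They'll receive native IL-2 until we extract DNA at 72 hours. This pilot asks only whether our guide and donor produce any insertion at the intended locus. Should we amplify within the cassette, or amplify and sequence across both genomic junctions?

A strong ligand permanently coupled to its receptor would give me pause if you were measuring self-support. Such a fusion can signal near the starved baseline while a weaker one keeps cells growing, possibly through premature receptor degradation.

That could happen in your cells too, but it misleads only when the answer depends on the fusion's activity. Yours depends on where a piece of DNA sits, and a poorly signaling protein leaves the same junctions as an active one.

Keep the construct and use junction PCR, since an internal product could come from free donor or random integration. At each end, pair a cassette primer with one beyond the homology arm, and sequence the product.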